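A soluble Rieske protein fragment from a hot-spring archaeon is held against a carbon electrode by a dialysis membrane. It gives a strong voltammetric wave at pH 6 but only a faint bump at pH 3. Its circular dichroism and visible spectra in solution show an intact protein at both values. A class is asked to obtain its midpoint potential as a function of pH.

Most people would restore pH 6 and carry on with the same sample.

1. Why might that fail?

The loss may be permanent. Solution spectra cannot show what happens to molecules touching carbon, where acid may promote a lasting distortion. Neither the bump nor later scans of an unrecovered sample give a trustworthy midpoint.

2. How should the class collect the series?

They should complete the essential work at pH 6, then approach pH 3 gradually, loading a clean electrode with fresh protein for every value. After each test they return to 6 and divide the baseline-subtracted peak area by its original value. They keep points with clear waves and recovery comparable to identical exchanges at constant pH. The resulting range applies only to this protein on this carbon.

3. Has the protein simply left?

The membrane makes escape unlikely. If added salt also fails to restore the wave, suspect surface inactivation. Persistent amide bands in surface infrared spectra would show that protein remains. Shifted bands would suggest distortion without proving it, because reorientation can shift them too.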